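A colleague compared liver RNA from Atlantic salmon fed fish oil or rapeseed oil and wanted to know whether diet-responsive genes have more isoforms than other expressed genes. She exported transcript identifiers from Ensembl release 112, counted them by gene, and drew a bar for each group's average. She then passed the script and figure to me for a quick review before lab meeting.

The script treats every count as exact, but this annotation ends at ten transcripts per gene, apparently for technical reasons. A ten may stand for more, so the averages could understate a real difference. I asked her to confirm the abrupt ending in the full annotation, state what fraction of each group sits at ten, and remove those genes from both groups before averaging. The caption should say that the bars cover only genes below ten. Removing the ambiguous values does not recover any missing isoforms.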